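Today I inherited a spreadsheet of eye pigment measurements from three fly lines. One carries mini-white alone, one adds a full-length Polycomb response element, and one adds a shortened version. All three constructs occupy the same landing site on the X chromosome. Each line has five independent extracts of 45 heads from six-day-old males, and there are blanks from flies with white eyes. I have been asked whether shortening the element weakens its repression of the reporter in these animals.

My first thought is to compare each line directly with the reporter alone. Is there any reason that would mislead me?

I remember that mini-white needs extra care when the question involves going from one copy to two paired copies. The reporter can much more than double its pigment on its own, so a test line's heterozygote/homozygote ratio has to be divided by that of the empty reporter. Here the site is on the X and the flies are males. Each has a single copy with no homologous copy to pair with, so that issue cannot arise. I will use the direct comparison.

First, I will check in the records that rearing conditions and extraction volumes were the same across lines. Then I will subtract the average blank from every reading and look for values close to zero, since those would make any ratio imprecise.

Next, provided the readings are comfortably above background, I will take their logarithms and fit a one-way analysis of variance with line as the factor. The extract is my replicate, which gives me five per line.

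From that fit, I will take the control mean minus each element's mean and back-transform the differences and their confidence intervals. This gives control pigment over test pigment, with values above 1 showing repression.

The main comparison is shortened over full-length pigment, calculated in the same way. An interval wholly above 1 means that shortening weakens repression. If it spans 1, I will say that no difference was resolved and state how large a change remains plausible. Comparing the shortened line with the control tells me whether any repression survives.

Finally, I will plot all fifteen values and report the ratios with their intervals. My conclusion will apply to reporter output in adult male eyes at this site, and it needs no further crosses.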